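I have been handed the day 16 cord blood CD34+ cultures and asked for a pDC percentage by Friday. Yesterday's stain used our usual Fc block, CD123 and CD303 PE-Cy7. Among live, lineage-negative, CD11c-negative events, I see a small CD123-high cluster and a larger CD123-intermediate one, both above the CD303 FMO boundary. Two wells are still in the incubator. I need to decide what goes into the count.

I cannot count the intermediate cluster yet. Those cells may capture antibody nonspecifically, probably through CD64, despite our block, and an FMO lacks the very antibody in question. I'll split a well to compare no block, our block, human IgG, TruStain FcX, IgG plus FcX and, for PE-Cy7, IgG plus monocyte blocker. I'll start with 2.5 µL of each in 50 µL, titrating IgG, wait 15 minutes at room temperature and stain without washing. If combined blocking erases intermediate staining, I'll count only CD123-high cells retaining CD303. Otherwise, I'll check CLEC4C mRNA in sorted cells.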